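Can a preparatory step erase the thing it prepares us to see? Cell biologists stall ribosomes with drugs to hold partner proteins in place for detection. Yet a strong, prolonged dose can reduce the signal, probably because the cell reacts by shutting down the start of protein synthesis.

Microbiologists dilute yeast in saline before counting colonies. Candida mutants unable to make the protective sugar trehalose die in that saline, probably from osmotic shock, and so appear scarcer than they were. The mechanisms differ, but each measurement carries the mark of its own preparation.

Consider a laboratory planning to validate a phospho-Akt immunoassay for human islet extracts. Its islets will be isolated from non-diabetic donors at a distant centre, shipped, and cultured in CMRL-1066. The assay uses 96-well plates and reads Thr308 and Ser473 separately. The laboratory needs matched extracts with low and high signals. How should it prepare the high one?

The material will be alive throughout a long preparation, and living things adjust to their treatment in ways that can depress normal function. Digestion and transport correspond to the drug and the saline, and Akt phosphorylation to the signal that goes missing. An extract stimulated with growth factor alone could read low, and a sound assay be rejected.

Such islets can be resistant to both insulin and IGF-1, partly because sustained mTOR/S6K1 feedback disconnects the receptor from Akt. Handling is a possible trigger. Unlike a diluent, isolation cannot be swapped out, so the remedy acts on the feedback itself.

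After overnight recovery, incubate 150 islets in 1 mL of serum-containing medium for 90 minutes with 100 ng/mL IGF-1 and MSDC-0160, which lowers mTOR activity. Pilot 10, 20 and 50 µM. Findings vary between laboratories, so include vehicle and each agent alone. Confirm with an established immunoblot that the combination raises both sites relative to total Akt before adopting it as the high extract.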